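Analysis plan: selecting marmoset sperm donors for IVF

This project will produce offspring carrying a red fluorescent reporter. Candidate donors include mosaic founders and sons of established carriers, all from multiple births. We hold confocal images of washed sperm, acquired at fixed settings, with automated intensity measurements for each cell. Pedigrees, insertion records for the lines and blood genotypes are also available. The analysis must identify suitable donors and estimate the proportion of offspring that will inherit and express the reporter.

The usual analysis would rank donors by the fraction of sperm above a brightness threshold, but that treats fluorescence as evidence of DNA. Spermatids in carriers share protein through cytoplasmic bridges. More seriously, a non-carrier with a transgenic littermate can produce substantially fluorescent sperm. Evidence for this is sparse and supplies no cutoff, but changing from cytometry to microscopy offers no assurance against it. Blood genotypes cannot provide confirmation, because marmoset littermates exchange blood stem cells. We will therefore proceed as follows.

1. Every candidate with a transgenic or untested littermate will begin as unconfirmed.
2. We will establish skin fibroblast cultures, freeze and thaw them, and regrow them for at least five days to deplete blood-derived cells. We will then amplify the transgene and a host control gene.
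3. Cultures from females with male littermates will be processed in parallel. Any remaining signal from the Y-linked gene SRY will indicate incomplete depletion.
4. We will test sperm DNA by PCR beside known positive and negative samples. This is the deciding step: donors must be positive in both sperm and fibroblasts. Males negative in both will be excluded regardless of their images. Weak or discordant results will be retested on purified sperm, because semen may contain immune cells and germline chimerism has not been ruled out.
5. For confirmed donors with n inherited, unlinked, hemizygous insertions, the predicted fraction of offspring receiving at least one will be 1 − 0.5^n. This gives 50% for one insertion and 75% for two. Mosaic founders will need test breeding instead.
6. We will check these predictions by genotyping offspring with the same fibroblast procedure.
7. We will measure expression separately in the tissue of interest, since an inherited reporter can be silent there even when sperm are bright.

Image intensities will be reported beside the PCR calls, which will reveal any fluorescent non-carriers in our own colony.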